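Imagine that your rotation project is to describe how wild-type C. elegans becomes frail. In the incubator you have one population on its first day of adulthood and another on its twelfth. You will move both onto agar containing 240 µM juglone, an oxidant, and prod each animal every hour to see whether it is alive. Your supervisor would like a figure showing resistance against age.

Before you pick a worm, put more ages on that figure. You need days 1, 3, 5, 8 and 12, because resistance can go up before it comes down. On juglone, day 3 may do best, day 12 worse, and day 1 worst of all. Join your original two points and you would draw an upward line straight underneath the peak. So find the peak and measure decline from there. You may simplify to day 3 against old only if your pilot puts the peak near day 3.

Sketch that expectation with a schematic time axis, and make separate sketches for anoxia, osmotic stress and 37°C on plates, where early adults should beat old ones.

At the bench, start cohorts on different dates so they all meet one fresh plate batch together. Write down hours since the last molt, because even day 2 can be tougher than day 1. Keep your hourly scoring, with three or more biological replicates of twenty animals at each age.

Give 25 µM FUdR from adulthood, or internally hatching larvae will selectively kill your reproductive worms. Then redo the early juglone and heat comparisons without the drug, since higher doses can hide an early drop in heat tolerance.

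Alongside, run 2–4 mM paraquat, scored daily, and heat, which needs no uptake. If only juglone reverses the order, call the effect assay-specific. Check pumping and dye entry, and repeat any surprise before proposing a mechanism.

Do the youngest adults simply swallow more juglone? Perhaps, but that is untested. In liquid assays, resistance can build until roughly day 6 at 42°C and day 10 in severe peroxide. The peroxide rise survives impaired feeding, which points to real defenses.

Finally, the juglone reversal rests on one laboratory's work, and early trends vary between labs. Let your own pilot settle the shape.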